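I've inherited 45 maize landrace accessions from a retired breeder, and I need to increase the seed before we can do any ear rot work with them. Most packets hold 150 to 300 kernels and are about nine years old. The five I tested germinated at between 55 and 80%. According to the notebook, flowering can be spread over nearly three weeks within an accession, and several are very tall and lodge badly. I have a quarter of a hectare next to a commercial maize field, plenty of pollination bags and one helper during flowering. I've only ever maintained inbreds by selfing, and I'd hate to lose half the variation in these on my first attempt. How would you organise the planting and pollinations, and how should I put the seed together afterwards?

Use hand-pollinated chain crosses within each accession, with no selfing. I'd spread this over two seasons, weakest seed first, as your field holds about 10,000 plants at lodging-safe spacing and two people can't pollinate them all.

Aim for 100 ears per accession, sowing about 200 kernels where possible and reserving some. Stagger accessions, go easy on nitrogen and earth up tall ones.

Cover ear shoots before silking to exclude commercial pollen. Bag tassels the afternoon before, and use each plant once as male and once as female. Return every day or two throughout flowering so late plants contribute. If overwhelmed, bulk pollen from five to ten plants.

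Dry to about 12%, then bulk equal kernel numbers from every ear. Make separate working and regeneration sets, drying the latter further and freezing it airtight.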